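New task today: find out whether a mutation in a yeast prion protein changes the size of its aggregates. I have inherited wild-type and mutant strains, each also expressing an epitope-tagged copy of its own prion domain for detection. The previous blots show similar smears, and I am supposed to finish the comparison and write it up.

Before writing, I need both strains without that extra domain. Such a fragment can hide a real size change, even with one copy, the native promoter and the same mutation. The evidence comes from a narrow Sup35 case, so I shouldn't assume anything is hidden here. I'll let a fragment-free semi-denaturing gel at matched protein levels decide. Should I need a tag, I'll use matching full-length protein and confirm side by side that it preserves the untagged result. For now, I can only write "no detectable difference with the fragment present."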